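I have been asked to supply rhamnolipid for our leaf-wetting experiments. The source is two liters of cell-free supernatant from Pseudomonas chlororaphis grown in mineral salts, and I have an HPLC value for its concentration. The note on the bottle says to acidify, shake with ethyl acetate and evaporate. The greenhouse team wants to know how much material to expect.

That depends on my acid dose. Too much or too little encourages an interphase, a layer between the liquids that can apparently hold half the product even when the water is stripped. About pH 3 is my starting point, but that comes from one system with another species. I'll extract triplicate aliquots at pH 2, 3, 4 and 5, then use whichever gives the cleanest boundary and best recovery. Recovery means rhamnolipid mass in the solvent divided by starting mass, each from HPLC concentration times measured volume. I'll base my promise on that.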